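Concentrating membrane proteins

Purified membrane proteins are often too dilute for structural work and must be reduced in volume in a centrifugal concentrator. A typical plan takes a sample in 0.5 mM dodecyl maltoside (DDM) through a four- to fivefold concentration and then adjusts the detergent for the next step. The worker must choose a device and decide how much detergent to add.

Choosing by nominal cutoff can leave the detergent severalfold from its expected level, because retention depends on the particular device and the starting concentration. Protein-free 0.5 mM DDM stays unchanged in a 50 kDa polyethersulfone Vivaspin, yet roughly triples in a regenerated cellulose Amicon of the same rating.

Use the 50 kDa Vivaspin by default, provided it retains the protein. Spin buffer alone at the intended starting concentration, fold concentration and temperature, assay the detergent before and after, and confirm once with the real sample. Calculate any addition from the measured level.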